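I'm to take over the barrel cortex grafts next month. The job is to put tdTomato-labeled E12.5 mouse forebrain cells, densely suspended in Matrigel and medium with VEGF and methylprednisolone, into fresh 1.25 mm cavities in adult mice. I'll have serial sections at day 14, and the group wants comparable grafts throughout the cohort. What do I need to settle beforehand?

The dilution comes first. My instinct is to add Matrigel for a sturdier plug, but 1:2 and 1:3 often leave gaps in these cavities. One part Matrigel to four parts medium gives steadier sizes, and larger grafts than 1:3 or 1:5. I don't need to resolve why, which is still an open question.

Not every lab sees the same thing, so I'll give several mice 1:4 and several our old recipe, with matching lot, density, volume and handling. I'll score area, gaps and spread on coded sections. Unless the old recipe holds its own, I'm using 1:4.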